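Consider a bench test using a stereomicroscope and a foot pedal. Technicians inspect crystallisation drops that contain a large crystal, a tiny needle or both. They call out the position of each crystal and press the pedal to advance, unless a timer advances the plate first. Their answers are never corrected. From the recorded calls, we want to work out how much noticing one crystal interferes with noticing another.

Let a and b be the hit rates for lone large crystals and lone needles, and d the rate of finding both. Independence predicts ab, so the deficit is S = ab − d.

Promising a crystal in every drop prolongs inspection until something is found, raising b by some amount k. After one find the promise is fulfilled, so d barely changes. The deficit becomes a(b + k) − d = S + ak, although second crystals are detected no worse.

Therefore, tell technicians that drops may be clear, include some clear drops, and let them advance without calling anything.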